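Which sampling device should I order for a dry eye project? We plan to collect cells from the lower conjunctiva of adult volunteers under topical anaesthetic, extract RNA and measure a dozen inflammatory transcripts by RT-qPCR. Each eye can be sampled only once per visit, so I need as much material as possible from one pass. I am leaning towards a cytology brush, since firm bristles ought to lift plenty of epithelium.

Try a small flocked swab before ordering brushes, because firmness does not guarantee yield. On healthy conjunctiva in anaesthetised cats, Copan's small, soft FLOQSwab averages five to six times the host DNA of a cervical cytology brush. People, RNA and inflamed eyes may behave differently, so treat that as grounds for a pilot.

With ethical approval, recruit 8 to 10 healthy volunteers. Randomly assign the swab to one eye and the brush to the other, keeping strokes and contact time fixed. Use your usual RNA extraction, equal elution volumes and equal volumes in the reverse transcription. Equalising RNA mass would hide the difference you want to see. Amplify a stable reference transcript and subtract swab Ct from brush Ct within each person, since people may differ more than devices do.

Each cycle represents roughly a doubling, and a pilot this size will miss small gaps. Confirm the outcome in a few dry eye patients. Order swabs if their Ct values are clearly lower, brushes if they clearly yield more and are tolerated, and otherwise whichever is more comfortable and easier to use.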